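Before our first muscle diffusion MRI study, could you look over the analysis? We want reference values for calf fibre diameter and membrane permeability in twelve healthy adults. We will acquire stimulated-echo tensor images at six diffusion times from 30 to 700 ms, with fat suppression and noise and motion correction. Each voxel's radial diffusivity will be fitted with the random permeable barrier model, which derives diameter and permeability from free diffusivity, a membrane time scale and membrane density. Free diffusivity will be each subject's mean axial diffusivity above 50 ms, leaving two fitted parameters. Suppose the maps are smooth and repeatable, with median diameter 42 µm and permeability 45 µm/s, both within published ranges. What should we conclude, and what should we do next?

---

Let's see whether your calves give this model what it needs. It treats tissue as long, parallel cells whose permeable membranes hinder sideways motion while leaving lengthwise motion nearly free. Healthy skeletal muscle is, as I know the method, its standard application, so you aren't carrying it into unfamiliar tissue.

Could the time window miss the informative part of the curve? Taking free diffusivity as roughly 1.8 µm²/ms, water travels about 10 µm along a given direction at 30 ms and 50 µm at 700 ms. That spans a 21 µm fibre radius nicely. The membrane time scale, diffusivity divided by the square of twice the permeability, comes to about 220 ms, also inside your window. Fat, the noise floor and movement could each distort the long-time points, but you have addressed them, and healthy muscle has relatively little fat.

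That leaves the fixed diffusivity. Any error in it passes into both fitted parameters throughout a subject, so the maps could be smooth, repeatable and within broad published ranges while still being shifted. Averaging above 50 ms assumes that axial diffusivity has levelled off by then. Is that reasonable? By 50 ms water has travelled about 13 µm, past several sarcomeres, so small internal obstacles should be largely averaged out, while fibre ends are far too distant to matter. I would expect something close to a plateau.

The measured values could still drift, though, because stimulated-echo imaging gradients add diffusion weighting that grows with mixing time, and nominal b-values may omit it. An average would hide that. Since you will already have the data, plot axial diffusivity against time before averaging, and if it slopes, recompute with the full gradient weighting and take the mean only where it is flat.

Would even a flat plot give the right number, though? The model needs the diffusivity across the fibre with the membranes removed. Muscle cells are packed with lengthwise filaments, which should hinder sideways motion more, so the axial plateau is probably too high. The fit would blame that extra gap on membranes, packing them closer to explain the early points and making them leakier to match the late ones.

A small error could matter. If early radial diffusivity were 1.4 µm²/ms, assuming 1.8 when the truth was 1.6 would double the gap to be explained, and every rescan would repeat it. I therefore expect 42 µm to be too small and 45 µm/s too high, though I can't tell by how much.

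Calibrate before reporting either. Average each subject's radial diffusivity over a large muscle region to suppress noise, and fit all three parameters freely. Divide the fitted free diffusivity by the axial mean, then refit the voxels using the cohort's ratio times each subject's axial value, keeping the time scale near the regional estimates. Repeat with diffusivity shifted 10% either way, and report diameter with that range. Permeability follows directly from the diffusivity and time scale you have constrained, so I would not present it as a physiological reference value.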